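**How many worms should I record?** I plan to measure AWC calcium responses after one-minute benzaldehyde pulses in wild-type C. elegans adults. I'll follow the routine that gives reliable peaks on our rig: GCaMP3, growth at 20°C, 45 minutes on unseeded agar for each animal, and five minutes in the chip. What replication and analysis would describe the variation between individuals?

**Best answer.** Before counting animals, look at what precedes the recording, because organisms don't reset when an assay begins. Yeast's ADH2 promoter, for instance, is strong in cells raised on ethanol but can be weak in cells that reach ethanol by exhausting their glucose.

The corresponding hazard in AWC comes from imaging worms fresh off food, which can abolish the odor-removal response and leave you replicating noise. Its cause is unsettled and reports are mixed, so people who load from a lawn should check against starved controls.

Your worms, though, will have spent 50 minutes without food, an interval that already works in your hands. Go ahead with at least ten per condition. Calculate ΔF/F₀ from a fixed baseline window, plot each post-removal peak beside the mean, and compare with the usual buffer-only switches.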